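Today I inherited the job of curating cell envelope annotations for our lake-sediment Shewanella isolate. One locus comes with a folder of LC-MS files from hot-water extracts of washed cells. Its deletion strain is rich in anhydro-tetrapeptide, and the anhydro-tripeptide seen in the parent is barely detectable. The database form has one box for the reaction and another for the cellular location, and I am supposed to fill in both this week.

My first impulse is to type "L,D-carboxypeptidase, cytoplasm," since I seem to have a substrate and its product. But where did that tripeptide originate? These molecules are pieces of old wall. If the locus encodes a periplasmic L,D-transpeptidase, the mutant wall would have fewer tripeptide stems to shed. The nearly missing peak actually makes me suspicious, because a carboxypeptidase mutant could still get tripeptide from its wall. Hot water also pools both compartments.

I can start with the existing files by extracting the UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide signals. If trimming is lost, Mpl should attach untrimmed peptide to UDP-MurNAc, so the first should climb while the second drops. I don't know whether our isolate's Mpl accepts tetrapeptides, so absence won't settle it.

I therefore need muramidase digests of sacculi too, to look for lost 3-3 links and tripeptide stems. I'll also request ampG deletions in both backgrounds and examine cells and medium. A difference that survives without import points outside the cytoplasm.

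For now, I'll mark both boxes unresolved and note that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.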